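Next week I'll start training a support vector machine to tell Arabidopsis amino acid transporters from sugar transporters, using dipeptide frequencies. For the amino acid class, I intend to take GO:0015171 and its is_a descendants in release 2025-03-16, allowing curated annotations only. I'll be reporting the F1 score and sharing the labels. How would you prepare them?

These labels arise by passing annotations up links between terms, which evidence filters never check. Your release wrongly links glutamate-gated ion channels to amino acid transporters, so AtGLR3.3 gets in despite conducting inorganic ions.

Remove GO:0004970 and all its descendants from your allowed terms, then match direct annotations, since propagated ones may retain the mistake. Keep proteins with other valid support, and inspect unexpected members in a table of families and domains. Expect little change in performance, but make the correction so that the labels you share are right.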